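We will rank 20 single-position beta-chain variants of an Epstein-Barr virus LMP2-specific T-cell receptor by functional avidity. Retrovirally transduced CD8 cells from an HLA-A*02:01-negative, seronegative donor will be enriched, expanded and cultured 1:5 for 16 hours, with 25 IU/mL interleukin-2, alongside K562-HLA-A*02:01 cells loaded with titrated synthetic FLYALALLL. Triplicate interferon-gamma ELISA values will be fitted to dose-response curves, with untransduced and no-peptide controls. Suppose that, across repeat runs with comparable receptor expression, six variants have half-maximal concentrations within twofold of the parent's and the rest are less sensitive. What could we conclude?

The half-maximal peptide concentration measures how much antigen the transduced cells need to respond, with lower values indicating higher functional avidity. Since receptor expression is comparable and the variants share donor cells, targets and peptide, reproducible shifts can be attributed to the substitutions.

An HLA-A*02:01-negative donor will have some T cells that recognize this allele as foreign, which could add interferon-gamma to the cultures. To distort the ranking, that response would have to vary with peptide dose and differ between variants, or be large enough to obscure the curves. Alloreactive cells should be a small, shared fraction of each population, and their response should be largely independent of the added peptide. They would mainly raise the baseline, which the untransduced and no-peptide controls measure and the fit accommodates, leaving the midpoint essentially unchanged. Interleukin-2 is likewise common to all wells.

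We will compare log half-maximal concentrations with the parent's within each run and report mean fold changes with confidence intervals. Differences below twofold are close to the usual resolution of this kind of assay, so the six closest variants will be grouped together, and the others ranked by their loss of sensitivity.

We would conclude that six substitutions are tolerated, preserving approximately parental functional avidity for FLYALALLL on HLA-A*02:01, that the other fourteen reduce it, and that none improves it by more than about twofold.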